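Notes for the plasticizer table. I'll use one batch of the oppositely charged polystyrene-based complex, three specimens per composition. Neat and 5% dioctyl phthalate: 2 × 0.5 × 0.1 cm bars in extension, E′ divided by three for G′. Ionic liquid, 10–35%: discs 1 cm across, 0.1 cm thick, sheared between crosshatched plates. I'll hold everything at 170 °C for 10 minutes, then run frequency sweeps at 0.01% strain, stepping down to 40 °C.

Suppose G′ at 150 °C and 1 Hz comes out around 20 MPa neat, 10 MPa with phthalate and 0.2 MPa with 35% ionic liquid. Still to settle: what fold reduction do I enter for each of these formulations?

The ionic liquid comparison crosses geometries, since its neat reference comes from extension. Dividing E′ by three assumes a Poisson's ratio of 0.5, which is reasonable for a softened, isotropic polymer. Even a glassy value of 0.35 would make the divisor 2.7, a change of about 10%. Clamping and dimensional errors might add a few tens of percent, which is small against a hundredfold drop. For phthalate, both values come from bars, so the conversion essentially cancels.

I'll enter about 2-fold for 5% dioctyl phthalate and about 100-fold for 35% ionic liquid, both relative to neat at 150 °C and 1 Hz, with the geometries in a footnote.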